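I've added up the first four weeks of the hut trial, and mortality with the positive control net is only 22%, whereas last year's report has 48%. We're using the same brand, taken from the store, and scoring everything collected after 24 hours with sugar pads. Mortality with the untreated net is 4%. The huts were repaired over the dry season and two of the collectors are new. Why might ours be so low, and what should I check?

My first suspect is the nets, since the same brand from the store could be an older batch, heat damaged or previously washed. Next comes a more resistant mosquito population or a different species mix. Your 4% untreated mortality is reassuring about rough handling.

Check lot numbers, expiry and storage history, then run cone tests on the trial nets and a fresh net, using about 50 susceptible females each, three minutes' exposure and 24 hour scoring. If only the trial nets fail, replace them and send pieces for chemical analysis. If both pass, test local mosquitoes for resistance intensity and compare species with last year. For chlorfenapyr nets, use tunnel tests and 72 hour mortality, and in any case confirm that last year's report used your holding time.

The other possibility is losing dead mosquitoes, through ants, gaps left by repairs or new collectors missing them. This is quickest to check, so tonight place 20 to 30 marked dead mosquitoes in each hut without telling the collectors where. Nearly all should come back. If they don't, refill moats, seal gaps, lay white floor sheets and retrain as needed. Splitting your results by hut, collector and individual net should help locate the problem.

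If nets and recovery both pass, 22% is plausible against resistant vectors. Continue the rotation and report it with confidence intervals and the resistance data.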